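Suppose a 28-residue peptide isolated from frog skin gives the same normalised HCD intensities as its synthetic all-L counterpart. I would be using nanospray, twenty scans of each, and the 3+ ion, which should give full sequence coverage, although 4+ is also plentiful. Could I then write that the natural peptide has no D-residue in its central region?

You would be treating sameness under one measuring condition as sameness of structure. A condition can report every part of a molecule yet be indifferent to the property in question, so a match may mean only that the test cannot tell.

That happens in a lipidated 31-residue peptide, where 3+ fragments well but only 4+ exposes central inversions. The cause is unknown, so for your sequence this is a suspicion. If it applies, you would wrongly call an epimer all-L.

Establish which precursor responds before interpreting a match. Make an analogue with one central D-residue and compare it with the all-L form at both charges, starting at 20% normalised collision energy. Look for a significant normalised gain in doubly charged y ions about one or two bonds C-terminal to that residue. Run the natural peptide at the charge that shows it, and report a flat profile only as no central site detected under those conditions.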